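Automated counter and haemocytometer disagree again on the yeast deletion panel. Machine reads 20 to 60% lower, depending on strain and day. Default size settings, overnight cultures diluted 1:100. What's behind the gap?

The likeliest cause is that the machine counts clumps and budded cells as single objects, or rejects them, while you count each cell by eye. Deletion strains differ in how well they separate, and that shifts with culture age, which would explain both kinds of variation.

Close behind is the default size window. It is often set for mammalian cells and can miss small stationary-phase daughters of around 3 µm. Use a yeast setting, or try about 2 to 15 µm if the instrument can go that low. Also check the concentration: a 1:100 overnight is typically 1 to 3 million cells per ml, fine for most imaging counters but high enough for coincidence losses on a Coulter type, which may need another tenfold dilution.

To separate these, take the parent and your two worst strains and count by both methods, before and after about 10 seconds of gentle sonication. A rising machine count means clumps. A size histogram cut off at the lower edge, or unmarked small cells in the image, means gating. If further dilution raises the calculated concentration, it's coincidence.

Vortex immediately before loading, since yeast settle quickly, and use one rule for buds. Count at least 200 cells by hand, and accept agreement within about 15%. For strains that won't disperse, stay with the haemocytometer.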